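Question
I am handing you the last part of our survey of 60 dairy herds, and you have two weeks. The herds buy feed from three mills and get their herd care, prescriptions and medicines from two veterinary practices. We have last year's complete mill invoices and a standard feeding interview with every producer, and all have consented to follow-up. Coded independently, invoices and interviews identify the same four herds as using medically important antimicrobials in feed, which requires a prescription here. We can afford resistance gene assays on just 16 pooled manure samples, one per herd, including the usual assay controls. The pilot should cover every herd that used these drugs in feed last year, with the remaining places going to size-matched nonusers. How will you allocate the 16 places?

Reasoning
The apparent allocation is four users and twelve matched nonusers. It depends on those four being all the users, and agreement between invoices and interviews establishes that only if the two sources cannot miss the same thing.

Coding error is an unlikely source of omissions, since independent coding gave identical lists. Missing mill sales are also unlikely, because the invoices are complete. However, invoices show only what the mills sold, and these herds also obtain medicines from their veterinarians. A practice could dispense an antimicrobial powder that is mixed on the farm into a ration or into calves' milk or milk replacer. From general knowledge of dairying, calves are especially likely recipients of oral antimicrobials. Such use would appear on no mill invoice, and a producer answering questions about feeding could easily regard it as treatment and leave it out. Both sources would then agree because both describe purchased medicated feed.

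Against this, a thorough interview might have captured farm mixing, and there may be none. Nothing stated shows that it was asked about, though, and the interviews found no user beyond those on the invoices. Missed herds are therefore a substantial risk, although unproven. Even one would defeat the aim of covering every user, and it could be selected as a control. The assays could not expose the mistake, since resistance genes also occur in untreated herds.

The prescription requirement offers a practical way to settle this. Lawful use should leave a veterinary record whoever supplied the drug, only two practices are involved, and every producer has agreed to follow-up.

The decision is to spend the first few days reviewing both practices' prescription and dispensing records covering last year for all 60 herds, including oral calf products, with a call to the producer wherever route or actual use is unclear. Every confirmed user then receives a place, and size-matched nonusers fill the remainder for sampling in week two. That means four and twelve only if no others emerge. Should users exceed sixteen, all places go to users and the coverage is reported as incomplete.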